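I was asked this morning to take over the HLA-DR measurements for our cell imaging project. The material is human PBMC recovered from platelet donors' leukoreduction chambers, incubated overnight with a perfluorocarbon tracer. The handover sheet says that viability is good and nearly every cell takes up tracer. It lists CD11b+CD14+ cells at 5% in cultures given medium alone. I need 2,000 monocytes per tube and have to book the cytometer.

That 5% comes from cells that never met the tracer. After a night with perfluorocarbon, the monocyte gate can be around ten times emptier, even with low-attachment plastic and scraping. Good viability and uptake cannot reassure me, since they describe only the cells recovered. I'll assume that 5–12% of the control frequency remains, meaning 0.25–0.6%, and book time for 2,000 / (0.05 × 0.05) = 800,000 live events. This allowance rests on little evidence, so I'll first count the monocytes recovered with and without tracer for several donors.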